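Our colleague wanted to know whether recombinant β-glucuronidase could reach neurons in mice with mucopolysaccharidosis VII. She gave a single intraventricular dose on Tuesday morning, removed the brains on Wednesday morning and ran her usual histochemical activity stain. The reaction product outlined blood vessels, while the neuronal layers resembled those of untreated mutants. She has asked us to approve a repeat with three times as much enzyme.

Stained vessels beside blank neurons, only one day after dosing, suggest that the brains may have been taken too soon. β-Galactosidase given by this route stays mainly perivascular through the first day and takes about 48 hours to become visible in hippocampal neurons, even though cerebrospinal fluid turns over much faster. Her slides therefore cannot show that the dose was inadequate.

We recommend keeping the dose and changing the collection day. The 48-hour figure has a narrow basis and may not transfer to β-glucuronidase, so she should run a pilot at two, three and four days. At each time she should grade vessels and neuronal layers separately, alongside wild-type and untreated mutant sections.

She can estimate the activity surviving a wait of t days as 2^(−t/H), using her own enzyme's intracellular half-life, H, in days. If the enzyme is long-lived, the wait will probably sacrifice little. A larger dose becomes worth discussing if neurons remain blank at the later times.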